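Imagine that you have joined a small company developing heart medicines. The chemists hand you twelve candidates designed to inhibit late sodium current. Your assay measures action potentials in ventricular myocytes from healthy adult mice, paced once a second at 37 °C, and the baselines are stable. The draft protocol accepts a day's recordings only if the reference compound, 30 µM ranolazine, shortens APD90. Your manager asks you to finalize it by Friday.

Make 10 µM eleclazine your reference for shortening, and remove the ranolazine acceptance rule. In these cells, you should expect 30 µM ranolazine to lengthen APD90, so the draft could have you throwing away perfectly good recordings.

Why does the rule look sensible? Blocking an inward current ought to hasten repolarization. You may even remember that ranolazine blocks IKr, and reassure yourself that mice hardly use it. But eliminating one extra target leaves all the others. Ranolazine may block other potassium currents, although the mechanism remains unidentified. Eleclazine is more selective and shortens APD90 even in healthy cells, which suggests that their small late current matters.

Now validate the assay. First, establish that each compound blocks the current. In voltage clamp, apply a one-second step from −120 to −20 mV every ten seconds, before and during drug exposure. Replace external sodium with N-methyl-D-glucamine and subtract whatever current remains. Integrate from 350 to 800 ms, then divide by cell capacitance.

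Second, record action potentials at the same concentration. For each cell, subtract baseline APD90 from drug APD90, divide by baseline, and multiply by 100. Also calculate triangulation, APD90 minus APD25, since the effect may lie entirely in late repolarization.

Third, follow vehicle-treated cells for the same length of time, so that drift cannot pass for a drug effect.

Finally, read the measurements together. If a candidate blocks late current yet prolongs APD90 while eleclazine shortens it, suspect that the candidate has additional targets.

The evidence behind these expectations is thin, so set your acceptance limits from your own pilot recordings. Check again if you change concentration, pace faster or move to intact hearts. And do not carry the result over to people, whose repolarizing currents differ. In patients with long QT syndrome type 3, ranolazine shortens QTc.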